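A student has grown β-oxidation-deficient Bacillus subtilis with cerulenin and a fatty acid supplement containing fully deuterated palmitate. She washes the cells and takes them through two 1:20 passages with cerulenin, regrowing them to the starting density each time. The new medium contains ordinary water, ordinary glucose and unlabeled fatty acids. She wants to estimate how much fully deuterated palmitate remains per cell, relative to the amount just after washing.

Each transfer carries over one twentieth of the labeled molecules, and regrowth restores the cell number. After n passages at dilution D, the inherited amount per cell is therefore D^(-n) of its initial value.

This can underestimate a residue when cells are able to make more of it, as with native fatty acids under an incomplete cerulenin block. Here the water and nutrients are unlabeled, so the cells cannot make fully deuterated palmitate however well the drug works. Ordinary dilution applies, and she should expect about 20^(-2), or 0.25%, to remain.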